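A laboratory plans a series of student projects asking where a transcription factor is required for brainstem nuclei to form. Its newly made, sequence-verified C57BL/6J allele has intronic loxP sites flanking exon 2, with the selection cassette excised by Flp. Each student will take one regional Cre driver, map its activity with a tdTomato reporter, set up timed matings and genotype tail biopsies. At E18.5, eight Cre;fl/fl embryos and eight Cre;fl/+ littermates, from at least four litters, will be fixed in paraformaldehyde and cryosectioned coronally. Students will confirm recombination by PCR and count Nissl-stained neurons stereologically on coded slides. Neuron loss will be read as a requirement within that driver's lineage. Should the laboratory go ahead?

Cre can damage dividing cells, and a driver insertion can disrupt a developmental gene, but your controls carry the same driver, which largely covers both. The reporter serves to map activity, so it need not affect the counted embryos. Fixation and freezing shrink tissue, although stereological estimates of total number tolerate that well.

The loxP sites are less well controlled. Together with the residual FRT site, they sit in introns, where transcription factor genes often carry enhancers and splicing signals. Removing the cassette eliminates the commonest cause of reduced expression, but sequencing cannot show that this new allele works normally. Your experimental embryos have two modified copies in every tissue, whereas every control retains a wild-type copy. A weakened allele could therefore cause neuron loss without any recombination. The same defect could recur in every project and be attributed to each driver's lineage, and recombination PCR would not expose the mistake.

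Some regional drivers also act in the germline. A parent could then transmit a deleted allele, and a standard two-primer tail assay could misread a floxed/deleted embryo as fl/fl. That embryo would lack one copy throughout its body, again weakening the lineage claim. A deletion band from its brainstem would look like successful targeting.

I would go ahead with two precautions. Before the projects begin, compare Cre-negative fl/fl embryos with wild-type littermates at E18.5 for neuron counts and expression of the factor. Then include a deleted-allele assay in routine genotyping, using tissue outside the driver's domain. The allele may well prove normal, but I am confident that the present comparison cannot exclude this risk, and every project depends on it.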